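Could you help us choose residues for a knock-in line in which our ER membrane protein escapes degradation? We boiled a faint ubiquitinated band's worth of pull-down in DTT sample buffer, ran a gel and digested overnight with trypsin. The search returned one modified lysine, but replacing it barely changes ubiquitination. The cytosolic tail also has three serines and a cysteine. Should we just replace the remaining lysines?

Remap before ordering edits. DTT cleaves cysteine-linked ubiquitin, while heat and overnight alkaline digestion can deplete serine esters. Both linkages can survive boiling and in-gel digestion detectably when abundant, but yours is scarce.

Denature in SDS at room temperature without thiols or iodoacetamide. Process a charged E2 and its active-site serine mutant alongside to test survival, and search for 114.0429 Da on lysine, cysteine, serine and threonine. If only the standards show non-lysine sites, try Arg-C Ultra and Lys-C for three hours at pH 5 and 37 °C, checking this unproven option on the standards. Keep undetected residues among your candidates.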